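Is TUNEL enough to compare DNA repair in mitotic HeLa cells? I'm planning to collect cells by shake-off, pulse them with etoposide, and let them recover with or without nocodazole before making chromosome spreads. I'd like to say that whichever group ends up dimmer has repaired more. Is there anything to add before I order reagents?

TUNEL brightness comes from DNA ends that an enzyme manages to label, so it can fade without repair. Mouse metaphase I oocytes recovering from etoposide dim further in nocodazole while staying damaged, and drug-only and immediate post-damage controls miss this. It isn't established for HeLa, so run TUNEL and an alkaline comet assay on one batch, including undamaged, freshly damaged and recovered cells, each with and without nocodazole. If the rankings agree, keep TUNEL. If nocodazole lowers TUNEL but tails are as long or longer, use the comet result.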